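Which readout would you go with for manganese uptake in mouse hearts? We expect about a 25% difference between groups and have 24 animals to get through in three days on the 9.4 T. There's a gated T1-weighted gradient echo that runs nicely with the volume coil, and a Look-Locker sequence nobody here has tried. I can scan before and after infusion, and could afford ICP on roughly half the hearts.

I'd use the gated T1-weighted gradient echo before and after infusion, backed by ICP. Look-Locker is more quantitative, since the change in R1 is roughly proportional to manganese concentration, but eight mice a day leaves little room to debug it.

The catch is that a 25% difference in uptake gives a much smaller difference in total signal. If controls enhance by 50%, the other group might enhance by 38% or 62%. Twelve per group gives about 80% power if the standard deviation of enhancement is 20% of its mean, so consistency matters.

1. Start with a 1 mm midventricular short-axis slice, minimum TE and a flip angle around 60 to 70 degrees for one excitation per heartbeat. Include a doped water reference tube.
2. Place the line beforehand so the mouse stays put, and lock gains and scaling between scans.
3. Hold temperature at 37 °C and keep anesthesia steady. Record heart rate, because it affects both uptake and the gated TR.
4. Use your established dose, or pilot about 3 nmol/g/min of MnCl2 intravenously for 20 to 30 minutes, watching for bradycardia. Check that enhancement is still rising late in the infusion, since saturation can hide a group difference.
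5. Image at a fixed delay, say 10 minutes after infusion, to let blood signal fall. Calculate percent enhancement from reference-normalized septal signal.
6. Alternate groups through each day and preselect six hearts per group for ICP. Harvest at a fixed time, then rinse, blot and weigh them.

I'd switch to Look-Locker if the groups differ appreciably in heart rate, provided you can first validate it on phantoms and get myocardial T1 repeatable within about 5% in two spare mice. Otherwise, keep TR nearly constant by setting a minimum delay spanning several beats.

Freeze the other twelve hearts in metal-free tubes too, so a borderline result can be settled without more animals.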